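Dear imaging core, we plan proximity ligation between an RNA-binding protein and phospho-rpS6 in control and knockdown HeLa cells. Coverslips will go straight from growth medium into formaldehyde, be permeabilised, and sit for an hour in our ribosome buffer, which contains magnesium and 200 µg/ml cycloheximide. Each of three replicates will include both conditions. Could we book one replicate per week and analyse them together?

Yes, weekly variation in staining is manageable, since every run carries its own control. The hour in strong inhibitor did catch my eye, because a preparative treatment can make cells change the very thing being measured. That requires a living cell. In live HeLa cultures, this exposure or emetine can lower a regulator's signal with phospho-rpS6 while raising eIF2α phosphorylation, probably because the protein leaves as initiation stops. A 15-minute pulse at 100 µg/ml avoids both effects.

Your cells, however, meet the drug only after being fixed and permeabilised. They have no translation left to arrest and cannot mount a response, so dose and duration raise no such difficulty. Keep the buffer as it is and book the three weeks. Use identical imaging settings, average dots per cell for each condition within each run, and analyse the three pairs.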